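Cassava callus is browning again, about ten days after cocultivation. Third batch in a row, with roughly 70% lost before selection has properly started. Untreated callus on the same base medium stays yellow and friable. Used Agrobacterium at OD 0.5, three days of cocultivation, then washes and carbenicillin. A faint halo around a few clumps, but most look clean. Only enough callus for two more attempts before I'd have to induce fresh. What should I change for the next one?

My best bet is that the callus is reacting to too much Agrobacterium, so I'd lower the inoculum to OD 0.1 to 0.2 and cocultivate for two days at about 22 °C. The halos suggest some bacteria are surviving too, although clean-looking clumps can still brown from the initial infection. Carbenicillin toxicity and rough handling come next, since your untreated callus experiences neither.

For the next batch, I'd do the following:

- Use callus from a recent subculture, and resuspend the bacteria in plant medium with 100 to 200 µM acetosyringone. Remove excess liquid so the tissue isn't sitting wet.
- Wash gently until the liquid is clear, using carbenicillin at 500 mg/L, then blot and spread thinly on nylon mesh, which allows transfers with little damage.
- Recover on fresh carbenicillin at 250 mg/L, moving the mesh every three or four days at first and discarding haloed clumps. If halos persist, switch to timentin at 200 to 300 mg/L.
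- Allow about a week without selection, then raise the selective agent in weekly steps.

Before committing a whole attempt, spend a few clumps on a ten-day test. Compare mock inoculation and washes without antibiotic, the same with carbenicillin, and the gentler infection with carbenicillin. Browning in all three implicates handling or the cocultivation conditions, so check the wash medium and reduce agitation. Browning in both carbenicillin treatments points to the antibiotic, so change to timentin. Browning only after infection points to the bacteria. Streak a haloed clump and a clean one on LB as well, since growth from the clean one would reveal hidden carryover.

If you have GFP or GUS, check it a few days after cocultivation to confirm that the gentler treatment still delivers. Should infected tissue keep browning, try OD 0.05 or a less aggressive strain such as LBA4404 on the last batch. Start inducing fresh callus now, because it takes months and older cultures regenerate less well.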